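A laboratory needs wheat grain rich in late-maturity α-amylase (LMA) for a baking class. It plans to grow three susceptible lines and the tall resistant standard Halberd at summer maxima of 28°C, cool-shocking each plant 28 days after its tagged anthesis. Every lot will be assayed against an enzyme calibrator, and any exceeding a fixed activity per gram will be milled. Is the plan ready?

Mistiming the shock is the common concern, but individual tagging deals with it.

Halberd looks like an assumed zero, and suppressed responses often reappear under strong stimulation. Tall standards with 7B (LMA-1) resistance can express LMA after a summer shock, raising cutoffs so that susceptible lines pass. Evidence across laboratories is mixed, so anyone classifying lines should check locally and use verified negatives such as Hartog and Janz.

That error needs a decision that depends on the standard's reading. Here each lot is judged by its own calibrated activity. Halberd may well rise, but that changes no other lot's result, and if it exceeds the target, it too is usable grain. Run the plan as written.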